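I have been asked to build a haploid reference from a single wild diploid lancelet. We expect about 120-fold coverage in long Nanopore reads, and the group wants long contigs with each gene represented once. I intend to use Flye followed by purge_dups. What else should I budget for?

I need time for reassembly, because purging cannot rebuild contigs. If many allelic duplicates survive, I will remove reads from flagged contigs and assemble afresh until none are flagged. In small tunicate genomes this clears them and usually improves contiguity early, though it is untried against re-purging and joining. Lancelets might lose real sequence, so I will check completeness and map all reads back for unspanned joins or doubled depth. Among sound rounds, last or not, I will take the best balance of contiguity and low BUSCO duplication, provided it beats simply re-purging.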